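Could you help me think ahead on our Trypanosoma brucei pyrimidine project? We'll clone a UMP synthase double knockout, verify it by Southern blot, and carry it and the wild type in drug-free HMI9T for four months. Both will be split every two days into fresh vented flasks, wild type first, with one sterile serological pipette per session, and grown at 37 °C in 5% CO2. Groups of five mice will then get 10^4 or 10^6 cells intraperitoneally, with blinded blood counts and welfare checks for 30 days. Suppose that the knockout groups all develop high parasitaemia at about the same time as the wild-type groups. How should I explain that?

I'll trace what touches these cells between the Southern blot and the mouse. The fresh flasks and gas treat both lines alike. The medium does more than feed them: its serum supplies salvageable pyrimidines that sustain the knockout, and without drugs nothing removes wild-type cells. Then there is the pipette. It is sterile when unwrapped, but if one serves the whole session, it enters the knockout culture wet with live wild type, about sixty times in four months.

How much would that matter? A residual microlitre at a million cells per millilitre carries roughly a thousand parasites. Those would grow at least as well as the knockout, and probably better, so they would accumulate and could take over. Even 1% contamination puts 100 wild-type cells in the low dose and 10,000 in the high dose, ample to infect. At roughly six to eight hours per doubling, that would delay parasitaemia by only about two days. Near-identical timing would suggest a heavily contaminated culture, and the original Southern blot says nothing about this later population.

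Could the knockout instead salvage enough host pyrimidine, perhaps after adapting in culture? That is biologically plausible, but it would give the same blood counts, whereas the handling makes contamination almost inevitable.

My first explanation would therefore be wild-type carryover, and I wouldn't report that UMP synthase is dispensable or that the knockout regained virulence. I would use separate pipettes and medium bottles for each line, handle them separately, and freeze verified early stocks. I would test both the inoculum and parasites recovered from mice by PCR for the UMP synthase coding sequence and the replacement cassettes, and check growth in pyrimidine-free medium with dialysed serum, with and without uracil. An intact gene and uracil-independent growth would confirm contamination. Only if the recovered parasites remain gene-negative and auxotrophic would I pursue salvage or adaptation.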